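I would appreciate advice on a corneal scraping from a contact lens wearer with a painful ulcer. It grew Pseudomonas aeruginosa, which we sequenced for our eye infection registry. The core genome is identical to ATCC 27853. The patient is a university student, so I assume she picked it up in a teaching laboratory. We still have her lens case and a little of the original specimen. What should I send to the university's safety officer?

What stands out is that ATCC 27853 is a common susceptibility testing control, and the match is your only evidence of classroom exposure. Bench contamination and environmental acquisition remain possible too. In Salmonella, descendants of the control ATCC 14028 circulate with core genomes identical to stocks. That may not hold for your strain, so investigate before naming a source.

1. Establish whether and when each laboratory handling the scraping used this control. Shared manual work raises suspicion, while absence of the strain lowers it considerably.
2. Ask about her classes, household laboratory contacts, water exposure and lens care. Check which strains any class used.
3. Arrange independent culture of the lens case and remaining specimen, or preferably a fresh specimen if clinically appropriate.
4. Compare complete assemblies after removing contaminant and sequencing control DNA. Engineered markers indicate laboratory ancestry, while newly gained natural plasmids or prophages favour outside residence. Their absence is inconclusive.
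5. Look for verified matching isolates from independent laboratories that do not use the strain, which would support circulation.

Continue her care and register her provisionally, with the source undetermined.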